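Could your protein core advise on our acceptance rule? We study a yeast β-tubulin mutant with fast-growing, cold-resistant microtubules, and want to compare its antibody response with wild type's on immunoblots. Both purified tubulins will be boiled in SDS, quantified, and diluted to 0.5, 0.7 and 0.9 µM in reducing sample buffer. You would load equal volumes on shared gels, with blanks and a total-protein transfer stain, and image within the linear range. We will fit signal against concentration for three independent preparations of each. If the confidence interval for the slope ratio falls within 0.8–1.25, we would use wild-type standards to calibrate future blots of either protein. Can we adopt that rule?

At 0.5 to 0.9 µM, native yeast tubulin is in a range where a stabilizing mutation could change how much assembles. Your samples, though, are boiled in SDS before they are quantified and diluted. They contain about 0.05 to 0.09 mg/mL of dimer, against roughly 10 to 20 mg/mL of SDS in ordinary sample buffer. Coating the protein takes only about 1.4 times its mass in detergent, so the excess is around a hundredfold. Growth rate and cold resistance have no way to influence what enters the lane.

The mutation could still alter an epitope or, less plausibly, transfer. An epitope effect is exactly what the slope comparison measures, while the total-protein stain would expose unequal loading or transfer. Shared gels keep antibody incubation and exposure common to both proteins. A ten microliter load would contain a few hundred nanograms of β-tubulin, so detection should be easy. Saturation would be the greater concern at that amount, but working within the linear range is already a condition of your design.

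The concentrations span only 1.8-fold, which would make slopes imprecise if those three points stood alone. Your blanks, however, anchor the response at zero. As an illustration, five percent lane scatter would then give about five percent uncertainty in each slope, and about four percent in the ratio across three preparations of each protein. That corresponds to a confidence interval of roughly twelve percent either way, which fits inside your limits when the responses are close. Greater variation between preparations could widen it, but the rule handles that safely, because requiring the whole interval to fit makes noisy data fail to qualify.

A pass would support treating the two responses as equivalent within your chosen tolerance, for this antibody and these blotting conditions. That matches the use you propose, and independent preparations keep the conclusion from resting on one fortunate batch.

Yes, you can adopt the rule as written, and use wild-type standards for both proteins if the interval falls within 0.8 to 1.25.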